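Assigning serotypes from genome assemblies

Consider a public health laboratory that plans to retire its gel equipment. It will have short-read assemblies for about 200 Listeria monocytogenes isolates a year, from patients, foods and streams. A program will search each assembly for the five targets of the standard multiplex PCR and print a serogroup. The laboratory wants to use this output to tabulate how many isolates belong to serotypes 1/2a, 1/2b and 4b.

A computer search for the five targets inherits the weakness of the bench assay. The combination of prs and LMOf2365_2059 alone is normally read as 1/2b, 3b or 7. It also occurs in serotype 4b strains of ST782, which lack LMOf2365_1900, and in some 1/2a strains that lack lmo0737 and carry LMOf2365_2059. The program reports their genes correctly, but those genes no longer match their antigens. Deeper sequencing or a bench PCR will return the same answer, inflating the 1/2b count and concealing members of the hypervirulent clonal complex 2.

The assemblies already hold the information needed to correct this.

1. Store the marker profile separately from the serotype, and treat every 1/2b profile as provisional.

2. Accept that profile where the isolate is independently placed in an established 1/2b clone, such as ST5.

3. For the remainder, run core-genome multilocus sequence typing together with references of known serotype, including 1/2a, 1/2b and 4b. Assign the serotype from the references with which each isolate clusters, ignoring the PCR-serogroup output. This is the step that corrects the count. Begin with clinical or outbreak isolates, unfamiliar genotypes and those from water or wildlife.

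4. If an assembly is unusable or its placement unclear, serotype the culture by agglutination or ELISA with both O and H antisera. O antigens separate 4b from 1/2b, and H antigens separate 1/2a from 1/2b. Serology and core-genome clustering agree on these strains.

5. Label anything unresolved "1/2b PCR profile, serotype unconfirmed."

The mismatch is known in clinical, surface-water and wildlife isolates from the United States. The share of 1/2b profiles that are wrong is not established, so no standard correction factor can be applied. Build the annual table from the verified assignments, and give unconfirmed isolates their own row.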